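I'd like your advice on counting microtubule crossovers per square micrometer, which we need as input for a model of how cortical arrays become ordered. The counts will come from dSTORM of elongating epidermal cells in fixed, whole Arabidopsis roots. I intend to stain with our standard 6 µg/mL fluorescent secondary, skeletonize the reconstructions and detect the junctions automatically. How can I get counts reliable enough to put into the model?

Change the staining first, because junction counts need sharp, unbroken filaments. Extra fluorescent secondary in these roots drives background up and localization precision down. The evidence for outright failure is only bench experience, but 1-10 µg/mL can leave nothing clear to skeletonize.

Label with 1.0 µg/mL primary and roughly 0.04 µg/mL secondary. Other labs' results are mixed, so include matched roots at your 6 µg/mL the first time. You should see crisper filaments after dilution. Count crossovers at whichever concentration gives the best precision while keeping them continuous.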